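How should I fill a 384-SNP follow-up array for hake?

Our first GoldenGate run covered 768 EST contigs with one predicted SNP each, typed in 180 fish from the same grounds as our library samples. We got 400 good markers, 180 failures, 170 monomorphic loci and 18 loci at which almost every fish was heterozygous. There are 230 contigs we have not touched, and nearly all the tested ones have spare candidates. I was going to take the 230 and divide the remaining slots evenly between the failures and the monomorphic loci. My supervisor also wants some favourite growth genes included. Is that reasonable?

Give those remaining slots to the failures. A failed assay probably hit something local, such as an intron or a variant beneath an oligo, so another site on that contig is about as promising as a fresh one. A monomorphic result undermines the alignment, because the same bad reads or rare haplotype may account for its other candidates too. I would proceed in this order.

1. Label every tested contig as polymorphic, failed, monomorphic or probably paralogous. Heterozygosity above about 0.9 suggests paralogy, so set aside your 18.

2. Put the 230 untouched and 180 failed contigs into one pool with equal standing, and draw your 384 from it. Keep redesigned assays off the earlier oligo sites.

3. Turn to monomorphic contigs only if that pool runs out or a gene is essential, even when their design scores are excellent. Allow about three assays per marker for them, against two elsewhere.

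4. Favour sites with more than two minor-allele reads, ideally from different fish. This is a sensible but unproven precaution, and it will tilt the panel towards common alleles.

5. Make the growth genes meet the same requirements. Biological interest does not make a predicted SNP real, and variants from single-family libraries may be rare in wild fish.

6. Forecast from your first yield, which is 400/768, or about 52%. A full array from the preferred pool should give around 200 markers if candidate quality is comparable. For any slots given to monomorphic contigs, use two-thirds of that rate.

7. After a pilot or the full run, calculate assay success and the polymorphic fraction of successful assays for each category, with binomial confidence intervals. Multiply the two rates to get yield, and revise the ranking if necessary.

Do make that last check, because the evidence is slim and the mechanism is inferred. Short exons or very dense polymorphism could make failure more persistent. Monomorphism would also mean less had you typed only a few fish or a distant population.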